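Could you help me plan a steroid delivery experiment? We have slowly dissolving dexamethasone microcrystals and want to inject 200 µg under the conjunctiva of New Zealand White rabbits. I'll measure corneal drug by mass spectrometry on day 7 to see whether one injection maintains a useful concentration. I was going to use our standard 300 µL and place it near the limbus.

Compare your standard volume with a much smaller one before committing to it. For sunitinib pamoate microcrystals, a large bleb gives roughly 5- to 20-fold lower one-week retinal levels than 5 µL in albino rabbits and rats, and about a third of the level in rat cornea. Whether dexamethasone behaves similarly in rabbit cornea is unsettled, but testing only 300 µL could make a workable depot look inadequate.

1. Prepare the dose fresh in 5 µL and in 300 µL, keeping drug and excipient masses identical. If the concentrate clogs or dispenses unevenly, dilute only until it delivers reliably.
2. Assay test shots to confirm that both preparations deliver the same dose through the needle.
3. Inject several rabbits per volume at the same anterior site.
4. Swab and assay any leakage. Substantial drug means you should reduce the volume or improve sealing. Clean swabs only argue against immediate backflow.
5. Measure corneal drug on day 7.

Use whichever volume gives clearly higher levels. If they agree with little scatter, stay with 300 µL.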